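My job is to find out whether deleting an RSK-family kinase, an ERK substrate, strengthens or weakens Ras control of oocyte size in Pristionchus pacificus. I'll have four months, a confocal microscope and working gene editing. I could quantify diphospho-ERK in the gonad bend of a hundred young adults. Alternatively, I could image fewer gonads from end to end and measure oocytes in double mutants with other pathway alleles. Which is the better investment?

The first option would give me a precise number for an event halfway along the chain. If a later link breaks, that number will credit the system with work it never finishes. Malaria researchers face this when they count parasite cysts in mosquito guts: in the heat, many infections never reach the salivary glands, so the counts exaggerate infectiousness.

Phosphorylated ERK is my cyst count, and I may be deleting one of the later links myself. I could report stronger signaling where output has fallen. I don't know that Pristionchus behaves this way, but C. elegans rskn-1 mutants have extra diphospho-MPK-1 in the loop and nevertheless suppress activated Ras and enhance weak mpk-1. Lost feedback might explain the staining.

Since a bright bend can't establish gain of function at any sample size, I'll take the second option. I'll stain marked genotypes on one slide and score each region, especially early pachytene, where premature activation is linked to Ras-driven small oocytes in C. elegans. Then I'll make weak ERK and activated Ras alleles and compare singles with doubles at 20 and 25 °C. If the deletion aggravates weak ERK and eases activated Ras, I'll report reduced output for oocyte growth.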